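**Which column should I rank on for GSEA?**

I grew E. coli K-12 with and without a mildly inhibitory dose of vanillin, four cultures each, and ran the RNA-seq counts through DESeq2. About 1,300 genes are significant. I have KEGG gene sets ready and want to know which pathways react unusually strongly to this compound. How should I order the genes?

**Best answer**

Most people sort by log2 fold change (LFC), but that favors genes that swing under almost any treatment and buries tightly controlled ones. Correct for this general variability, called transcriptional plasticity (TP).

From several hundred diverse E. coli samples, calculate each gene's standard deviation of log expression and fit it against mean expression by LOESS. TP is the residual plus the average fitted value.

For significant genes, fit log10|LFC| against log10(TP) by LOESS, separately for each direction. Rank by sign(LFC) × (10^residual + 10^(mean fitted value)), and report ordinary enrichment alongside.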